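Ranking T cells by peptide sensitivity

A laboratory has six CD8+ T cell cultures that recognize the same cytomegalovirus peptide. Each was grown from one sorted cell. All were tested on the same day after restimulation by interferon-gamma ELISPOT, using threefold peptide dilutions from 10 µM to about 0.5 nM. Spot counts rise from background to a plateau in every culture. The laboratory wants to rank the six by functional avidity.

The right summary of a titration depends on what the culture contains. In a polyclonal line, the half-maximal concentration (EC50) mostly describes the majority of responding cells. A few sensitive clones can add a low-dose tail while barely moving it, so such lines call for deeper dilutions and a comparison of the lowest positive doses.

Here each culture descends from one cell. It is a clone, with no minority of other receptors to overlook, and EC50 is the appropriate measure.

Subtract each culture's mean no-peptide count and fit the response R at concentration C as R = Rmax × C^h/(C^h + EC50^h), where Rmax is the plateau and h is the slope. The existing doses are sufficient because they define both ends of every curve. Plot the counts over the fits to confirm that they agree.

Rank the clones by EC50, with the lowest value indicating the highest functional avidity. Repeat the titration on another day, and treat clones as indistinguishable when their difference is no greater than the variation between runs.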